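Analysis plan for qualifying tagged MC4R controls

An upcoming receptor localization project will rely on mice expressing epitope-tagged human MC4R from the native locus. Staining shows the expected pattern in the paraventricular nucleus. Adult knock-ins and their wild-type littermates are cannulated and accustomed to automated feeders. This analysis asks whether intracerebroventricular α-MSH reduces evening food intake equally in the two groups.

Both genotypes will receive vehicle, a barely but reliably effective α-MSH dose, and a fivefold larger positive control. Nanomole injections are unsuitable because surplus ligand lets an insensitive receptor deliver the full effect. We provisionally choose 40 and 200 pmol. Support for these amounts is limited, so a wild-type pilot will confirm the lower one.

Our primary test is the genotype-by-dose interaction for intake relative to baseline. Impairment at the lower dose alone will mean reduced sensitivity, possibly involving the tag. Uniformly maximal suppression will require retesting with less peptide.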